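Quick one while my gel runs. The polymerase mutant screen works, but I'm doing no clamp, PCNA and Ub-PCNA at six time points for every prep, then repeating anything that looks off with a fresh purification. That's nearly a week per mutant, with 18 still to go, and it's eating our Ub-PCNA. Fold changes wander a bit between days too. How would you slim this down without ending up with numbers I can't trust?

Screen at one time point with all three clamp conditions, and save full time courses for the hits. That takes each mutant from 18 lanes to three.

1. Use your existing curves to choose a time when wild type with Ub-PCNA is still linear, ideally below 30% of primer extended. Adjust each mutant's concentration using reactions without clamp, which cost no Ub-PCNA, keeping enough signal to see a decrease.
2. Run four to six mutants together in 5 to 10 µL reactions, using shared loading mixes and single-use aliquots from the same batches.
3. Include wild type on every gel and express each mutant's fold stimulation relative to it, which should cancel much of the daily drift. Ub-PCNA over PCNA is your cleanest measure of the ubiquitin effect, as faint signals without clamp make noisy denominators.
4. Run everything on two separate days. Set the hit threshold beforehand from your wild-type scatter, for example two standard deviations of the log ratios, and add a third run when the two disagree.
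5. Repurify only reproducible hits and preps with poor basal activity. Repeating only odd results biases the numbers. If you're screening human Polη, both clamps can inhibit mutants lacking all three PCNA-binding (PIP) boxes, even with the ubiquitin-binding domain intact, probably by obstructing the primer end. That needs no fresh prep if basal activity is normal and wild type is stimulated.

With proteins in hand, all 18 should take about two weeks and a third of the Ub-PCNA, plus controls. If basal activities vary too widely for one time point, keep an early and a late one.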